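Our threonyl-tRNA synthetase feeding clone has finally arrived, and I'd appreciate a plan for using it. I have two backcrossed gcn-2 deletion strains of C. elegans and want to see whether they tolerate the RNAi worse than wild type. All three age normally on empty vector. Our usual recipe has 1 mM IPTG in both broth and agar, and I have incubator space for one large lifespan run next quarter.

Use the time before that run to find a gentler induction. GCN-2 can probably cushion a partial synthetase shortage, but your usual recipe may cause one so severe that all three strains die on the same schedule.

Try wild type on cultures induced at 0.1, 0.25 and 1 mM IPTG for three hours, seeded at equal density. Match the agar to the broth initially, because your 1 mM plates could bring back strong silencing. Add worms at late L4 to avoid larval arrest.

Look for a lifespan reduction of about 15–20%. Losing around 40% can mask the phenotype. Although 0.25 mM is a sensible starting point, support for it is narrow, so let your pilot decide.

In the large run, put every strain on RNAi and equally induced vector, at two doses if they fit. Compare each treated mutant with wild type by log-rank test, and compare their values of 1 − (RNAi mean lifespan / vector mean lifespan). Verify similar silencing by qRT-PCR. Uniformly early deaths mean you should try less IPTG, while no shortening means you should try more.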